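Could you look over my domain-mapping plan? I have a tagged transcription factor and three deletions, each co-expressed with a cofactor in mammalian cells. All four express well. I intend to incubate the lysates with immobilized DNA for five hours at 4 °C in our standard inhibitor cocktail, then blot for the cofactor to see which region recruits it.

Supplement all lysates and binding buffers, controls included, with 20 µg/mL fresh MG-132. Standard cocktails leave the proteasome largely active, and a deletion that degrades during cold binding will resemble a poor recruiter. Support for this is limited to one Oct4 truncation, so first try MG-132 against DMSO, blotting the tag in whole reactions at the beginning and end. Proceed when nearly all of each construct survives. Choose a DNA site whose configuration supports recruitment, and express cofactor recovery relative to its own input, since each construct may change cofactor abundance differently.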